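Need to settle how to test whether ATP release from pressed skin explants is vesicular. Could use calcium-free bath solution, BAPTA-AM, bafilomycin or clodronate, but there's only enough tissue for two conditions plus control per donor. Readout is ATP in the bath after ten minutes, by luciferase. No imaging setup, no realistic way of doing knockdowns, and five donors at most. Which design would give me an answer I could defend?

Use vehicle, bafilomycin and clodronate, paired within each donor. The drugs block vesicular ATP loading in different ways, by collapsing the proton gradient and inhibiting the transporter VNUT, so agreement between them is persuasive. Calcium-free solution opens connexin hemichannels and can increase release. BAPTA-AM is better only if your question is calcium dependence, since it also affects nonvesicular routes.

I'd run it like this:

- Randomize equal-sized explants and rest them for at least an hour, until the ATP released by cutting settles.
- Pretreat for two hours with 1 µM bafilomycin A1, 10 µM clodronate or vehicle, with 0.1% DMSO in all. These are starting doses for intact tissue. Trim the dermis to help penetration, and use free clodronate rather than liposomes.
- Change the bath gently, keeping the drugs present, and let it settle. Collect a ten-minute baseline, then press with fixed force, area and duration and collect at ten minutes. Each explant supplies its own unpressed control.
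- Read samples immediately against ATP standards made in each drug solution, to catch effects on luciferase.
- Measure LDH in the same baths, because a little crushing can release enough ATP to hide a vesicular component.
- Finish with an ATP spike to compare breakdown between arms, then extract the tissue to check that the drugs haven't depleted total ATP.

Make the pressure-evoked rise your primary outcome, with donor as the unit. Compare each drug with vehicle by paired t-test with Holm correction, using logs if all rises are positive, and show every donor with confidence intervals for the effects. A two-sided Wilcoxon test cannot reach 0.05 with five pairs.

If both drugs reduce release and the checks are clean, you can defend a vesicular contribution consistent with VNUT. Bafilomycin alone is suggestive, given its broader effects, and clodronate alone is inconclusive. If neither works, you haven't excluded vesicular release, because penetration is unverified and five donors will reveal only large effects.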